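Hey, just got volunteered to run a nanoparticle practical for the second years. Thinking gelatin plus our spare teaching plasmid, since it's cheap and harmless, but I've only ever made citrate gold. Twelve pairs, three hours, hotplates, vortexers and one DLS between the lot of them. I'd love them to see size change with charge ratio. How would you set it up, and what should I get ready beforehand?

I'd use simple mixing, with six gelatin:DNA weight ratios (1, 3, 10, 30, 60 and 100) and two pairs per ratio. Students dilute the gelatin for their ratio, bring both solutions to 37 °C, vortex 500 µL gelatin into 500 µL plasmid, and estimate their charge ratio during a 15 minute wait. Use water baths with thermometers, since mixing hot gives large, uneven particles that could hide the trend. Expect the largest particles near neutrality, much like gold losing its repulsion.

Beforehand, prepare plasmid at 40 µg/mL (500 µg covers rehearsal and spills) and, that morning, type A gelatin at 4 mg/mL, dissolved at 55 °C and filtered warm. Use 10 mM acetate, pH 4.5, for both to keep the gelatin positive.

The DLS is your bottleneck, so stagger seven minute slots. Rehearse once to check your ratios bracket the peak, and keep those data as backup. If the trend is weak, chitosan is more strongly charged and works at much lower ratios.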